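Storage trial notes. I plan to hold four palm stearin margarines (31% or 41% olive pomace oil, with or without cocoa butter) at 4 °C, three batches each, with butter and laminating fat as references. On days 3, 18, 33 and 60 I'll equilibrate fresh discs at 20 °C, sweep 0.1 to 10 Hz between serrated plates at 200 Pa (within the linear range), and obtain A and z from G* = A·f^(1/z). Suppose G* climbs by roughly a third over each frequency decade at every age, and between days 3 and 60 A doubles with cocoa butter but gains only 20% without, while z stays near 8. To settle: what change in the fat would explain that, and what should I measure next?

The likeliest explanation is that cocoa butter promotes continued crystallisation and stronger bonding between crystals during storage, stiffening the network without much changing its relaxation behaviour. Next I'll measure solid fat content by pulsed NMR, polymorphs by X-ray diffraction and melting profiles by DSC, all after the same 20 °C equilibration.

A is G* at 1 Hz, so doubling it at constant z lifts the whole spectrum twofold. Poor fitting could mislead me if the log–log curves bent or changed shape with age. However, the same proportional rise in each decade is power-law behaviour, and 10^(1/8) is about 1.33, matching that rise at every age. The hardening is real.

Cocoa butter's symmetrical triglycerides crystallise and reorganise slowly, which suits a change over weeks. Rising solid fat would indicate further crystallisation. A β′ to β shift with a higher melting peak would indicate polymorphic conversion. If both solids and crystal form stay constant, strengthening of existing crystal contacts becomes the best explanation.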